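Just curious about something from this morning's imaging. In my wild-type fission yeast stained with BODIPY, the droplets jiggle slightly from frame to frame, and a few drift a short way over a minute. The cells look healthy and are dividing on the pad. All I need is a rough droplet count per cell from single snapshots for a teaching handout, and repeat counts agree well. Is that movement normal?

Yes, that's normal. Lipid droplets in living fission yeast jiggle because of thermal motion and the general activity of the cytoplasm, and some drift a short way as the ER and other structures around them move. With healthy, dividing cells and repeat counts that agree, you have nothing to fix.

Movement that small won't matter for a rough count from single snapshots, so carry on as you are. If each snapshot is one focal plane, it will miss some droplets above and below it, and close neighbors can merge into one spot. Labeling the numbers "droplets visible per cell in one focal plane" covers that nicely.

For the handout, around 30 to 50 cells is plenty to give a typical count and a range. Longer cells tend to have more droplets, so some spread is expected, and it helps to tell students whether to count a septated cell as one or two. A BODIPY image beside the matching brightfield view, with a scale bar, will make the cell boundaries easy to see. If you saved the time series, it would also make a nice classroom clip of how lively the inside of a cell is.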